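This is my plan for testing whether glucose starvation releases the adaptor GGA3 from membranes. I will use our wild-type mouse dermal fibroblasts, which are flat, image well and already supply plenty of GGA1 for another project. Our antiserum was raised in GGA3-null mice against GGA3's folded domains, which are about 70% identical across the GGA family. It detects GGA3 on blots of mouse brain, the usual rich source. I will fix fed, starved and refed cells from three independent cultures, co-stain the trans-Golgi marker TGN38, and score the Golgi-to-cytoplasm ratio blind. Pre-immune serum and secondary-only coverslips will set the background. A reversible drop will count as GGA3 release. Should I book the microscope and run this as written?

Your readout depends on what the serum sees in these particular cells, so let's follow that through. At 70% identity, GGA1 and GGA3 probably share surface patches. GGA1 also sits at the trans-Golgi and is recruited by Arf, so its release could give exactly the reversible drop you want.

The immunised animals count in your favour, though. GGA3-null mice still make GGA1 and GGA2, and tolerance should suppress antibodies against shared surfaces. Sequence identity alone is therefore a weak objection. But tolerance can be incomplete, and how much that matters depends on abundance.

We know your fibroblasts have plenty of GGA1, while your only evidence for GGA3 comes from brain, a rich source. Suppose the serum sees GGA1 just 2% as well as GGA3. With equal amounts, that is negligible. With a fiftyfold excess of GGA1, it supplies half the signal, and if these cells have essentially no GGA3, any Golgi staining belongs to something else. Those numbers are illustrative, but nothing stated excludes them. Even perfectly specific serum could leave you scoring nine sets of blank coverslips.

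Would the existing controls tell us? Pre-immune serum and secondary alone both lack the antibodies produced by immunisation, so neither tests cross-reaction. A brain blot examines denatured protein at different relative abundances. Refeeding shows recovery, whichever adaptor is responsible.

The other worries seem smaller. TGN38 will reveal whether starvation disperses the compartment, and washed fibroblast cultures lack the endogenous mouse immunoglobulin that troubles tissue staining. Blind scoring of three independent cultures is reasonable for a clear shift.

I cannot say that GGA3 is absent, but I am confident the plan does not yet identify its signal. Hold the full booking and first stain fed fibroblasts after GGA3 knockdown, with depletion confirmed at the transcript level, beside control-transfected cells. If clear Golgi staining largely disappears, run your experiment unchanged. If staining is missing or persists, this pairing of cells and serum cannot support a claim of GGA3 release.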